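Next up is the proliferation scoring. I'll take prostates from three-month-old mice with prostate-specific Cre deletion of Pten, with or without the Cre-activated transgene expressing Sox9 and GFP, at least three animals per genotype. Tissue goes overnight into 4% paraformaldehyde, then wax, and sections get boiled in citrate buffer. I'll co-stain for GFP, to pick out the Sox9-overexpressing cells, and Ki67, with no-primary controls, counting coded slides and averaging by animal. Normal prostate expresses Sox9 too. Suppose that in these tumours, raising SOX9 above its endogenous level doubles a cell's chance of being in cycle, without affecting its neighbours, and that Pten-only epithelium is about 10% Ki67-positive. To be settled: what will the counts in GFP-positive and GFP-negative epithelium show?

Cre switches on Sox9 and GFP from the same transgene, so a GFP-positive cell makes transgenic SOX9 on top of what its own gene supplies. Antibody detection of GFP works after paraformaldehyde, wax and citrate retrieval, and it distinguishes these cells in a tissue where a SOX9 stain would also pick up endogenous protein.

Could labelled cells nonetheless have no extra SOX9? The transgene would have to yield GFP with hardly any SOX9, or endogenous expression would have to fall enough to cancel it, across a large share of cells. Nothing here suggests either. Levels will vary between cells, but a few weak expressers would only trim the difference slightly.

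GFP-positive epithelium should therefore be about 20% Ki67-positive. Since neighbours are unaffected, GFP-negative tumour epithelium in the same glands should stay at about 10%, matching the Pten-only mice. The animal averages will scatter around a twofold difference, and the overall index in transgenic tumours will lie between 10% and 20%, depending on the fraction of cells expressing GFP.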